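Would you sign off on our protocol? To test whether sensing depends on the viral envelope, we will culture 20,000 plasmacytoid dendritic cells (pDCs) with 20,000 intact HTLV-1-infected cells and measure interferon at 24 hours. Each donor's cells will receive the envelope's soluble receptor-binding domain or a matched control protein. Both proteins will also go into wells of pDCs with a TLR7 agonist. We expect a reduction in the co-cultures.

Reviewers will ask whether the protein simply impairs pDCs, and your agonist wells will answer them. A subtler question arises whenever a dissolved blocker is aimed at virus housed in surface matrix. The housing may protect the virus, and an extended, repetitive blocker may cross-link it to the responder. This probably accounts for heparin raising contacts and interferon in such cultures with no measurable effect on transmission.

That reversal needs a reagent that fails to compete in co-culture and promotes adhesion there. Yours is the receptor-binding domain, which reduces viral binding, interferon and transmission even when the infected cells are intact.

The protocol can run unchanged. Compare the proteins within each donor, and take lower interferon with a preserved agonist response as support for envelope-dependent sensing.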